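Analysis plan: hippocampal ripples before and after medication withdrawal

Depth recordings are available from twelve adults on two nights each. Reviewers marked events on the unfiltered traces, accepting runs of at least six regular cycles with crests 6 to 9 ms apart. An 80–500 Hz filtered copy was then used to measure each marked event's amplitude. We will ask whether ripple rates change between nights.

A hasty ripple count can include slower gamma bursts when events are selected from a filtered trace, because brief bursts spread energy into the passband. Such detections need their peaks measured on unfiltered data, searching below the filter edge.

Our events, however, were selected by raw cycle spacing, which places them at about 110–170 Hz. The filter played no part in admitting them. We will therefore count every marked event as a ripple, divide by the minutes reviewed on each channel, and compare nights within patients.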